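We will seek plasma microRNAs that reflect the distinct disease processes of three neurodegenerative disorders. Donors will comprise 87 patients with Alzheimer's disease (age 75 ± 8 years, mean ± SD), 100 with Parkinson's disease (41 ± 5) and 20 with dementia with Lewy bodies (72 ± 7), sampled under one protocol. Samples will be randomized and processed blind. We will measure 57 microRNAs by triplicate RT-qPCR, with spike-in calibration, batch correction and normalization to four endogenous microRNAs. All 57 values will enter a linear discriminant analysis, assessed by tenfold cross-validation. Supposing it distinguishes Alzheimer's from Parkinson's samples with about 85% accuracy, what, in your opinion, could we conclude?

A plasma microRNA begins inside a cell, usually a blood cell, a platelet, the vessel wall or an organ such as the liver, with only a small share coming from the brain. It circulates in a vesicle or bound to protein until it is cleared or drawn. While the tube waits, that packaging largely protects it, although haemolysis and platelet activation can add further copies. To produce a false classifier, such handling effects would have to differ consistently by diagnosis, which one protocol and randomized processing make unlikely. The molecule probably reaches the assay as a fair record of its donor's circulation.

The difficulty arises before the needle. A molecule from an Alzheimer's patient was released into a body about 75 years old, and one from a Parkinson's patient into a body about 41. Those bodies differ in inflammation, blood cell production, kidney function, hormones and medication, all of which can alter circulating microRNAs. Spike-ins and endogenous references cannot remove these real, microRNA-specific differences.

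The gap is 34 years, about five pooled standard deviations, so age alone would classify these donors almost perfectly. Reaching 85% requires a separation of only about two standard deviations on the combined score, which modest age effects across 57 microRNAs could plausibly supply. Cross-validation preserves the same confounding in every fold, and statistical adjustment would rest on extrapolation because the ages barely overlap.

The supportable conclusion is that the panel distinguishes these older Alzheimer's patients from these much younger Parkinson's patients. It cannot be said to reflect distinct disease processes, since age could explain much or all of the accuracy. Alzheimer's versus Lewy body dementia is the more interpretable comparison, although limited by 20 donors. Attributing the main result to disease requires Parkinson's patients of comparable age, along with healthy donors at both ages to see whether the same classifier separates them too.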